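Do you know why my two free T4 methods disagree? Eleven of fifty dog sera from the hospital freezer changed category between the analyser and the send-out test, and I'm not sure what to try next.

Most likely the two methods are measuring different things. I'm assuming your analyser uses a direct immunoassay and the send-out uses equilibrium dialysis, which is worth confirming. Dialysis physically separates free hormone, whereas immunoassays estimate it with binding proteins present and can be biased when illness or drugs alter binding. Hospital sera bring this out, and the methods can agree on average yet classify individual dogs differently.

The next possibility is that the disagreement is mostly about cutoffs. Each method has its own imprecision and reference interval, so borderline dogs change category easily. Storage comes third, because repeated thawing or warm transit can release fatty acids that displace T4 and raise dialysis results, especially in lipaemic samples or heparinised patients. Finally, T4 autoantibodies can falsely raise an immunoassay result while leaving dialysis unaffected, though they would probably explain only one or two dogs.

Before running anything else, plot one method against the other, draw in both sets of reference limits, and label the eleven with diagnosis, medication and storage history. Add Bland-Altman limits to show the size of individual disagreements. If the eleven cluster around the reference limits, check that both intervals are canine and method specific, and report an equivocal zone (the lower limit multiplied by the assay's coefficient of variation there gives its width below the limit). A consistent offset across all fifty calls for verifying each method's calibration and interval. Large gaps mainly in sick dogs point to binding effects, but don't tell you which method is right. High dialysis values in older or repeatedly thawed samples suggest storage, and isolated high analyser values deserve a T4 autoantibody test.

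If the plot doesn't settle it, collect fresh serum from about ten healthy and ten sick dogs. Split each sample, run one aliquot immediately, ship one cold overnight, and freeze one for later testing by both methods after a single thaw. That separates method differences from storage effects.

For clinical decisions meanwhile, keep to one method, read alongside TSH and the signs. Dialysis can also read low in sick euthyroid dogs with low total T4. How often varies widely between laboratories, so ask yours for its figures in that group. Retest doubtful dogs after recovery, two to four weeks after discharge for acute illness.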